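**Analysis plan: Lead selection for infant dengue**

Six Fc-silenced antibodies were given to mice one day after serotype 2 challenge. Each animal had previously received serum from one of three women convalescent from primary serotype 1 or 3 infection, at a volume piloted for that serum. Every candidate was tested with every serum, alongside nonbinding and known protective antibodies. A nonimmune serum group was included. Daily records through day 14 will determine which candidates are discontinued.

A quick tally of pooled survivors would hide donor differences and the timing of illness, so we will use ordinary survival analysis, stratified by donor.

Failures can otherwise be taken at face value. They would be suspect had mouse serum driven the disease, since candidates that lose to a mouse repertoire may protect against a human one. These sera came from people with relevant infection histories, so no further serum screen is needed.

1. We will accept each donor's experiment if positive-control and nonimmune-serum animals survive and nonbinding controls reach humane endpoints.
2. Death or humane euthanasia will count as an event, with survivors censored on day 14.
3. We will plot Kaplan–Meier curves by donor and compare each candidate with the nonbinding control by stratified log-rank test, applying Holm's correction.
4. Candidates showing no protection with any donor will be discontinued. Mixed or imprecise results will be reported as unresolved, with confidence intervals.

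Conclusions will apply to passively acquired antibody in mice and may not extend to patients or secondary infection.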